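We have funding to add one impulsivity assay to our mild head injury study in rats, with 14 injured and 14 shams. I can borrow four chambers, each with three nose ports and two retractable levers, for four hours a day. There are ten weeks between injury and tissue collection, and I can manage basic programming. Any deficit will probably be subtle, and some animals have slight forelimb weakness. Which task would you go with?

I'd use a two-choice reaction time task, with rats holding in the center port until a side cue. Nose pokes place little demand on weak forelimbs, and accuracy, omissions and collection latency help separate impulsivity from attentional or motor problems.

Let withdrawals pause the hold timer without penalty. Score early withdrawals with a quick return separately from premature side entries, since they are more frequent and can reveal deficits that entries miss. Weakness or hyperactivity could also break holds, so check video and activity.

Your 28 rats need seven runs, so use 25-minute sessions, balancing groups across boxes and times. Allow a week for recovery, up to six for training, one for baseline and two for challenges. Keep rats near 90% of free-feeding weight, lengthen holds gradually, and shorten the cue stepwise from 30 seconds to 1 or 2. Automate advancement at about 80% accuracy and under 20% omissions.

Subtle deficits are likeliest to show when waiting gets harder, so finish with three sessions mixing holds up to 12 seconds, separated by baseline days. Analyze both measures per trial, separating short and long holds.

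If rats can't hold by week four, use a serial reaction time task with two or three choices and a 5-second wait and timeout. Delay discounting is better only if your hypothesis concerns impulsive choice, and weakness could bias its lever preferences.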